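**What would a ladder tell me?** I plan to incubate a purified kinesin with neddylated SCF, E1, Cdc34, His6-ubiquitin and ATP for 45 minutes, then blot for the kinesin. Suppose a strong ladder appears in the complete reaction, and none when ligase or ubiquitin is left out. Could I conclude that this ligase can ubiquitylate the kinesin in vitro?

**Best answer**

You're using a tagged molecule in place of the natural one, so ask whether the tag could have produced your result. Extra bulk or charge can interfere with some partnerships and leave others intact. In these assays, His6 on ubiquitin can make a good substrate look poor while another substrate of the same ligase is unaffected. That is why faint signals, negatives and rankings need rechecking with untagged ubiquitin.

For that suppression to mislead you, though, your claim would have to rest on missing signal or relative efficiency. Yours rests on product that is present and depends on the ligase, which suppression cannot explain.

So yes, you could. Run it as planned, show both dropout lanes beside the complete reaction, and report ligase-dependent ubiquitylation in vitro. That statement needs no repeat with untagged ubiquitin.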